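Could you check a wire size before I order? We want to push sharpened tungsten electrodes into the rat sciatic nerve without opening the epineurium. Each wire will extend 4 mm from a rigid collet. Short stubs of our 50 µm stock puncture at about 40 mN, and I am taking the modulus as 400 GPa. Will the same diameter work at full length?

Your 40 mN reading is the compression that builds in the wire until the sheath gives way. A longer wire must carry that load without bowing. The usual calculation treats the tip as pinned (effective length factor K = 0.7) and predicts a comfortable 150 mN. But even a sharp tip can skate on a rounded nerve, and the nerve can roll after the tip catches. Treat the tip as free, with K = 2, which cuts capacity about eightfold.

1. Calculate the buckling load P = π²EI/(2L)², where E is the modulus, L is the exposed length and I = πd⁴/64 for diameter d. Your wire carries only about 19 mN.
2. Solve for P = 40 mN, which gives a diameter just over 60 µm.
3. Measure puncture force with stiff stubs of that diameter and recalculate.
4. Add a separate margin for force scatter and diameter tolerance.

Support for this rule comes from limited work on excised ganglia, so film repeated insertions into fresh nerve at your surgical angle before buying in bulk.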